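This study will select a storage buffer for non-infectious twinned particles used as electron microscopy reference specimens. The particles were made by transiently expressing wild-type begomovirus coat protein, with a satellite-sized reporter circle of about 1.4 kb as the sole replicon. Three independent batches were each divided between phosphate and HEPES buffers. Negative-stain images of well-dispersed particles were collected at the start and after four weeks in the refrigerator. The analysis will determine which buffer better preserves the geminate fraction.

We will count twinned particles directly as geminates. That practice overestimates assembly when separately expressed coat protein packages full-length DNA, because unfused pairs of shells, called doubles, also form and must be distinguished by their lack of a straight, full-width junction. Our sole replicon is half length and fits within one shell, so that source of pairs is absent and two categories will suffice.

An analyst unaware of buffer and date will score 300 particles per sample from systematically chosen fields. Twinned particles will be recorded as G and singles as I. Aggregates and broken material will be noted separately, and objects crossing the image border will be excluded. The outcome will be G/(G + I). Many singles are expected from the outset with DNA of this size, so each sample will be compared with its own starting value.

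For each batch, we will subtract the four-week change in phosphate from that in HEPES. We will report all three differences, their mean and its confidence interval. We will adopt the buffer with the consistently smaller decline, or choose on convenience if neither is clearly better.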